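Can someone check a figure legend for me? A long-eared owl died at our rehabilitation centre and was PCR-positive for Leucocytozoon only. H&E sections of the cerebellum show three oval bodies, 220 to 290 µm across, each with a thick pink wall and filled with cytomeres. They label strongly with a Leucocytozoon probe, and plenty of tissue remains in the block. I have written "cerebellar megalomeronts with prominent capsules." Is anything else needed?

**Best answer:** First find out whether those capsules are vessel walls. Ordinary meronts, usually under 50 µm each, can pack a vessel and produce everything you describe. Your probe identifies the parasite but cannot stage it.

Cut adjacent 2 µm sections for H&E, hybridization and alpha-smooth muscle actin immunohistochemistry, using normal vessels as controls. Look for labeled smooth muscle or pericytes in or just around each wall. Then look for a flat to cuboidal cell lining, erythrocytes inside an intact wall, and branches or connections to capillaries. Several features must agree across sections, because capsular myofibroblasts can express actin and ruptured megalomeronts can admit blood.

If staining and anatomy both indicate a vessel, write "intravascular meront clusters," give the diameters as cluster measurements and describe any occlusion. Keep your legend if deeper levels reveal a single enlarged host cell with a central body, its hugely enlarged nucleus. Otherwise, use "large exo-erythrocytic structure, stage undetermined."

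These criteria rest on little material, so show the adjacent sections in your figure.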